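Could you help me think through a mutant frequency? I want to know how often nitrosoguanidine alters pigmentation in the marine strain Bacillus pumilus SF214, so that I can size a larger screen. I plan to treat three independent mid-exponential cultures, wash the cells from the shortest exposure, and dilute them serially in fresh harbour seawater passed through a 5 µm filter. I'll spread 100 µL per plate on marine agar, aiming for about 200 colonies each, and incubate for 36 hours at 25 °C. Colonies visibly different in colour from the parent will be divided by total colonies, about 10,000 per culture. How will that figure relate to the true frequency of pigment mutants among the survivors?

If I imagine three cultures agreeing nicely on a frequency that proves wrong, I look for something they all share, and I find the diluent. A 5 µm filter removes larger plankton and debris but passes most bacteria. Fresh harbour water would therefore inoculate every plate, on a medium that suits its inhabitants.

Would there be enough to matter? Coastal water holds roughly a million bacteria per millilitre, of which perhaps hundreds to ten thousand form colonies. After serial dilution, each 100 µL is almost entirely that water, so I would expect roughly tens to hundreds of foreign colonies per plate, with 36 hours excluding only the slower growers. Many would be cream, white, yellow or otherwise unlike the parent. If true pigment mutants occur at roughly one in a thousand to one in a hundred, a plate of 200 holds only 0.2 to 2. Even a few contaminants would outnumber them, and agreement between cultures would not expose this.

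I could also miss subtle or sectored mutants, but that undercount is unlikely to offset such a background.

I expect your figure to overestimate the true frequency substantially, possibly tenfold or more, so a screen sized from it would be too small. Wash and dilute in autoclaved seawater or sterile artificial seawater, plate the diluent alone, and include untreated cells to measure background colour variation. Then restreak the candidates and confirm that they are SF214 before calculating the frequency.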